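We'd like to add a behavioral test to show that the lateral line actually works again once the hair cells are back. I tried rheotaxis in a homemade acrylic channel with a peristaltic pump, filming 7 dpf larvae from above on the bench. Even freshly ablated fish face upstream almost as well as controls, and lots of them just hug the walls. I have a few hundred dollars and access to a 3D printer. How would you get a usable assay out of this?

Your fish are probably using vision. Larvae orient well by watching the surroundings slip past, so run the assay in a lightproof box with an 850 nm LED backlight and diffuser. A Raspberry Pi with a NoIR camera at 30 to 60 frames per second fits your budget. Comparing controls and ablated fish in light and darkness will tell you quickly whether this was the problem.

Next, fix the flow and walls. Peristaltic pulses provide accelerations that the ear can detect, and walls provide touch cues. Feed the channel by gravity from a tank with an overflow, using your pump to refill it if it keeps up, or an aquarium pump otherwise. Print a channel about 15 cm long, 4 cm wide and 1 cm deep, with a honeycomb straightener upstream and mesh at both ends. Check it with dye, then try 2 to 10 mm/s (roughly 50 to 240 mL/min) and keep the speed that best separates the groups.

If ablated fish still do well, check the lesion with DASPEI or FM1-43 in siblings. Neomycin at 200 to 400 µM for 30 minutes should remove most mature hair cells. Test within a few hours, since function starts returning quickly.

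Run about five larvae at a time, with ten minutes of dark adaptation, then a minute each without and with flow. Score the fraction of time spent within 30 degrees of upstream, excluding frames within a body length of walls or mesh. Report wall time and swimming activity too, so sick fish don't pass for sensory loss. Aim for eight to ten groups per condition, treating each group as one replicate, at about 2, 24, 48 and 72 hours alongside sham siblings.

If the difference stays small, film escapes from gentle suction in the dark, which depend strongly on the lateral line. Rapid FM1-43 uptake adds good evidence that the new cells transduce.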